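What else must happen before an assay says yes?

In plant roots, a fluorescent sensor should move to membranes when a particular lipid increases. It can stay put despite a large rise, so productive lines look like failures. The reason is unresolved, though native proteins may reach the lipid first.

In electron microscopy, a diffraction signal used to judge motor binding to microtubules also requires the motors to sit in regular order. Wobbly ones look scarce even when plentiful. In both cases, the signal depends on something beyond the quantity sought.

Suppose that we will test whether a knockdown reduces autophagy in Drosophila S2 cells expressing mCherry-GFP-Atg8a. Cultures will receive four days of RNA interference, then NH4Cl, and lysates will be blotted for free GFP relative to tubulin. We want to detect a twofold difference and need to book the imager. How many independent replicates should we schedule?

Replication cannot rescue a score that depends on a further, unreliable event. Atg8a removal is our equivalent of lipid production or motor binding, but free GFP also requires release from mCherry. If that seldom occurs, every replicate will sit near zero and an effective knockdown will look inert.

In NH4Cl-treated Dictyostelium, a similar reporter can yield joined RFP-GFP as its autophagy-dependent product, with no detectable free GFP. Fly cells may differ, so schedule a pilot first.

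1. Blot control and autophagy-deficient cells, with and without NH4Cl, across 20–100 kDa.
2. Probe for both fluorophores, looking near 70, 54 and 27 kDa.
3. Identify which fragments decline when autophagy is disabled.
4. Divide their anti-GFP signal by that signal plus full-length reporter.
5. Set the replicate number from this fraction's scatter among independent cultures.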